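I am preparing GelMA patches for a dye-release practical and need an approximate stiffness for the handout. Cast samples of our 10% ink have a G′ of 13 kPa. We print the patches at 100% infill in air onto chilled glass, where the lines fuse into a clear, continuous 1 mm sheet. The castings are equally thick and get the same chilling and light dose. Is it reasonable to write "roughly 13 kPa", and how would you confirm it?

Your patches are printed in air onto glass, so no support material can get into them. That matters because GelMA printed within a gelatin microparticle bath can end up over ten times softer than its casting, probably through pores left as captured particles melt. Your process has no such particles, and the rough 15–20-fold reduction used to plan bath prints does not apply.

With fused lines and matching concentration, chilling and cure, the cast modulus is a sensible estimate. Write "roughly 13 kPa, estimated from cast samples" and proceed.

To confirm it, make patches on three separate occasions, curing promptly so they do not dry. Look for bubbles or gaps between lines, which could weaken a sheet. Soak patches and castings alike in the solution the class will use, and cut 8 mm discs. Compare them on a rheometer with sandpaper on both plates, keeping to 37 °C, 1% strain and 0.1 rad/s throughout. If the patch average differs noticeably, put that number in the handout.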